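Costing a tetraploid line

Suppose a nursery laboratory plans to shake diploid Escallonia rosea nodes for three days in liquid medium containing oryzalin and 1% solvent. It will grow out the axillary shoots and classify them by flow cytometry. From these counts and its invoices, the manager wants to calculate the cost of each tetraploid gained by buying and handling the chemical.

Dividing by all tetraploids can make the chemical look too economical, since a few tetraploid and mixoploid shoots appear in E. rosea shaken without it. Randomly allocate nodes from one stock to oryzalin and solvent-only jars, several of each, with identical solvent, shaking and duration. Allow for about 60 surviving controls, and test one shoot per survivor in both groups.

Subtract the control tetraploid fraction from the treated fraction, with a confidence interval. Multiply by the number of treated survivors to estimate tetraploids gained. Divide the cost by that figure, and quote the result only if the interval lies clearly above zero.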